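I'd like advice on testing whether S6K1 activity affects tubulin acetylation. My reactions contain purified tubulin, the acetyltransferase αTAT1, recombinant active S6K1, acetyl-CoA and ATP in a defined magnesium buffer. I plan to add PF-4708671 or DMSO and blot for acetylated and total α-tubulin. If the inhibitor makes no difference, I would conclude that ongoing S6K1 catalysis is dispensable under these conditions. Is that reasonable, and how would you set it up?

A hasty answer would predict a fall in acetylation and reject your inhibitor control, borrowing a concern from intact cells. There, PF-4708671 raises S6K1 phosphorylation at Thr389 while blocking catalysis, and may deplete a dephosphorylated, cytoplasmic pool that supports acetylation. Your mixture is made of purified components. It has no upstream kinase to add that phosphate, no phosphatase to remove it and no nucleus to enter. You can use the compound as an ordinary catalytic inhibitor, and your interpretation is reasonable.

1. Prepare one master mix so that every tube receives the same tubulin and kinase preparation.
2. Titrate the inhibitor against a known S6K1 substrate at your working ATP concentration. Choose a dose that removes nearly all activity.
3. Find an incubation time over which acetylation is still rising linearly. Include a tube without acetyl-CoA to measure the acetylation already on your tubulin.
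4. Set up drug and matched DMSO reactions, each with and without S6K1. The pair lacking kinase will reveal any direct effect on αTAT1 or tubulin.
5. Add the inhibitor before ATP, then start acetylation with acetyl-CoA. Keep temperature and polymerization conditions identical, and stop all tubes after the same interval.
6. Blot within the linear range of detection. Divide acetylated by total α-tubulin, subtract the ratio from the tube without acetyl-CoA, and divide each drug value by its DMSO value.
7. Repeat with independently assembled reactions, and report the fold change with a confidence interval.

If the kinase is inhibited and the fold change stays tightly around one, conclude that its ongoing catalysis is dispensable in this mixture. If the drug changes acetylation only when S6K1 is present, that supports a contribution from its activity. Either conclusion applies to the reconstituted reaction, and cells would need their own experiment.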